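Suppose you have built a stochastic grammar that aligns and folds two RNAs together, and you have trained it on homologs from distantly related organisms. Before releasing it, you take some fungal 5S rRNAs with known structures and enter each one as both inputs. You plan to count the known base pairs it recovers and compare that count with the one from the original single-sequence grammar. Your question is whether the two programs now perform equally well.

Your counts will probably agree, but you must also ask what fraction of the predicted pairs are right. That is positive predictive value, and it may be nearly ten points worse. Why? The likely explanation is that training linked conservation with pairing. You have made everything look conserved, so the model draws more pairs without getting any more right. We have evidence from just one grammar, so calculate both measures for yours. And when a duplicate is the only partner you have, fold the sequence alone.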